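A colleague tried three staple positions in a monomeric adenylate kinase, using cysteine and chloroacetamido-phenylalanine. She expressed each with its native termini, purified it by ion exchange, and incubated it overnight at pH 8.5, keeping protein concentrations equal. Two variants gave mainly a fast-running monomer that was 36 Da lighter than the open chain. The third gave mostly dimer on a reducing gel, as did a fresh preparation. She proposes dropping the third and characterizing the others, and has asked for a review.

The usual approach is to drop a position that gives mostly dimer, and its weakness is that the preparation can sometimes be to blame. Proteins bearing this electrophile can oligomerize at perfectly good sites when they are His-tagged and purified on nickel. Such a site deserves an untagged retest before anyone abandons it.

Her proteins, however, have native termini and came from an ion exchange column. There was no tag or nickel resin, and the staples had a night at pH 8.5 in which to close. The dimer also survives reduction, which argues against an ordinary disulfide, and the other variants remained largely monomeric under identical handling. The straightforward reading therefore holds: the third position favors reaction between chains under these conditions.

I agree with dropping it. She should remove any minor dimer from the other two by gel filtration, then compare their melting temperatures and kinase activities with the parent's. The activity assay deserves particular care, because this enzyme moves its domains during catalysis and a staple could restrict them.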